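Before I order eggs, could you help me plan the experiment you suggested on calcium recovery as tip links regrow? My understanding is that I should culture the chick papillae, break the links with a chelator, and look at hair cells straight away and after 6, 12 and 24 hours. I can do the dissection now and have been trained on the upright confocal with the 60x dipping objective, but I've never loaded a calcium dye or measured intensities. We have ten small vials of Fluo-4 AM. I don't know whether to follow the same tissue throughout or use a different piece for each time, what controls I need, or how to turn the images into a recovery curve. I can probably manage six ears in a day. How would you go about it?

I'd use separate pieces for each time, loaded just before imaging, because dye leaks and repeated imaging damages cells. Measure resting brightness in the lower half of each cell, where breaking links should roughly halve it. The top appears to trap dye in organelles and stays bright, masking the drop and recovery.

1. Spend one day practising. Plot intensity from bundle to base to see how far the bright puncta extend.
2. Remove the tectorial membrane, then treat with 5 mM BAPTA in calcium-free saline for 15 minutes. Return to normal medium.
3. Each day, use four ears for 0, 6, 12 and 24 hours, and two as sham controls at 0 and 24. Repeat on at least three days. Load every ear after treatment.
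4. Dissolve a 50 µg vial in 46 µL dry DMSO for 1 mM stock, and freeze aliquots. Load at 5 µM with 0.02% Pluronic for 15 minutes at room temperature to limit trapping, then wash for 20.
5. Take whole-cell stacks of the same region at 488 nm, with fixed, unsaturated settings. Confirm that 100 µM benzamil dims intact cells.
6. Reslice lengthwise and measure from halfway down to just inside the base, starting lower in every group if puncta intrude. Skip extruding cells and splayed bundles. Subtract background, average per ear and plot against time, relative to shams.

To confirm transduction returns, image fluid jet responses at about 10 frames per second and calculate ΔF/F0 against the prestimulus baseline. Without a fluid jet, use a 10 second dip in 3 µM FM1-43 instead. It's easier, though it measures channel recovery rather than calcium.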